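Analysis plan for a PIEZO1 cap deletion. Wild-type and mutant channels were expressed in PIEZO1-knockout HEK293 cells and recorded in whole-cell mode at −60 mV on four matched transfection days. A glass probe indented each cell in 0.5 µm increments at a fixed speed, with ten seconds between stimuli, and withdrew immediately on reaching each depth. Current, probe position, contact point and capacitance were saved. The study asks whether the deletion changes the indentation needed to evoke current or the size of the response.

Poking becomes misleading when decay under a held probe is read as inactivation. The cell relaxes during the hold, channels probably deactivate, and an impaired mutant can look normal. That question calls for pressure clamp, although laboratories differ on the size of the discrepancy and anyone studying decay should compare both stimuli. Here the probe is never held, and both outcomes are read as it advances. The standard poking analysis is therefore appropriate.

1. Code the files so that the analyst does not know the genotype. Apply the same seal, series resistance and leak criteria to both groups, and report all exclusions.
2. Subtract the mean prestimulus current from each sweep, and calculate the standard deviation of that baseline.
3. Express indentation as probe travel beyond the recorded contact point. Confirm from the position traces that approach speed was equal between groups.
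4. Define threshold as the smallest depth at which inward current exceeds five baseline standard deviations. Count cells that never respond separately, and report the greatest depth they received.
5. Measure peak inward current at every depth and divide it by capacitance to obtain current density.
6. Plot density against depth for each cell. Make the primary amplitude comparison at the greatest depth reached by all accepted cells, selected before decoding, so that sturdier cells do not gain an advantage from deeper stimuli.
7. Compare threshold and density between genotypes with linear models that include transfection day, taking one value per cell for each outcome. Inspect the residuals and transform skewed amplitudes if necessary.
8. Report differences with 95% confidence intervals, and display the individual cells.

The conclusion will state whether the deletion detectably changes poke-evoked threshold or peak current density. If the intervals exclude a meaningful difference, those properties will be reported as preserved. No additional recordings are needed to answer this question.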